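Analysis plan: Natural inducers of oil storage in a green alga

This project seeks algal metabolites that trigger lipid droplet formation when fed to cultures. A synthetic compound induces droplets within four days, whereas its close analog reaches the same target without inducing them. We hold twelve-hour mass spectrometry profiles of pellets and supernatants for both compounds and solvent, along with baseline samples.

A list of the largest pellet increases could reward side effects and omit an inducer that cells expel. We will therefore retain significant changes of either sign. First priority goes to metabolites distinguishing the active compound from both analog and solvent by ANOVA and Tukey's test, with those controls alike. Because dilution can conceal export, every candidate will be reintegrated from raw supernatant files without an intensity floor. Extracellular gains will raise priority, and nondetection will not disqualify. As this ranking is unproven in algae, feeding across doses will establish activity and viability.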